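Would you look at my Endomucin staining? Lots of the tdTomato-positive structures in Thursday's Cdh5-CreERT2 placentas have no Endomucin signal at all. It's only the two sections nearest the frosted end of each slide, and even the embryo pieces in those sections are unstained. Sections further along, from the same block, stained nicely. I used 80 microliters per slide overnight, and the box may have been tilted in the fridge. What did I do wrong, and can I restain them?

Those sections most likely dried out or lost antibody as the solution drained away from the frosted end. The unstained embryo pieces point to coverage, and tdTomato fluoresces without any antibody. Restaining is worth trying:

- Soak the coverslips off in PBS, wash three times and reblock for an hour.
- Draw a hydrophobic barrier and add 200 to 300 microliters of primary at your usual dilution, since 80 barely covers a slide. If antibody is scarce, use 120 under Parafilm.
- Incubate overnight in a level, humid box, then repeat the same secondary with equally generous coverage.

The sections that already stained won't prove this round worked, so look for vessels in the previously blank embryo pieces. If those stay blank or the background is high, drying probably damaged them, and I'd stain spare sections.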